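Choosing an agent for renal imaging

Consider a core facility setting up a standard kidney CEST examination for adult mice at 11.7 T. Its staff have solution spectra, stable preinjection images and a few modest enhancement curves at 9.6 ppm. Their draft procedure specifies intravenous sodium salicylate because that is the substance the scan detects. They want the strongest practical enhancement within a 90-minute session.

The stated reason for choosing the agent considers detection but overlooks distribution. Renal contrast takes 30–40 minutes to peak, whereas esterases release salicylate from aspirin in just a few. A silent precursor thus loses little time and can win if it is delivered more effectively. In healthy mouse kidneys, aspirin DL-lysine can enhance faster and approximately three times as strongly as equimolar sodium salicylate.

The facility should evaluate both in animals. Each is freshly prepared at 300 mM and given as a 100 µL intravenous bolus, once tolerance of this high dose is established. B0 mapping, unsaturated references (M0) and baseline scans precede injection. Imaging then alternates between ±9.6 ppm for 60–70 minutes, with 3 seconds of 6 µT saturation per 10-second repetition. Contrast is the increase over baseline in 1 − Mz(+9.6 ppm)/M0, where Mz is the saturated signal. A moving average of about 20 images reduces motion noise and should be shortened if it distorts the rise.

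The ratio rests on sparse evidence and needs local confirmation. It should not be assumed for other organs, other precursors or humans.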